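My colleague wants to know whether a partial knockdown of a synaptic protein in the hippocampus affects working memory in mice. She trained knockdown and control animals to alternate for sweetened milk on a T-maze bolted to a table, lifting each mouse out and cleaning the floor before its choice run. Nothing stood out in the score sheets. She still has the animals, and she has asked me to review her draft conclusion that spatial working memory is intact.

Add a well-practiced condition in which the maze turns unpredictably between sample and choice while the start keeps its place in the room. A mouse with weakened spatial memory might pass the present test by avoiding the arm with the seam or scuff it has just encountered. Cleaning deals only with smell, whereas turning the apparatus makes its smells, textures, and markings all poor guides.

She will need a symmetrical cross maze on a pivot, with conspicuous landmarks around it, because turning her rigid T would move the start. Allow about twelve ordinary sessions of eight trials, then at least four practice sessions with rotation. Each rotated trial goes as follows.

1. Close north, release the mouse from south, and force it east or west to drink.
2. Remove it and turn the maze 90° or 180° in either direction. Balance side, angle, and direction, permitting at most two identical values in succession. Half turns alone would always reward the same physical arm as the sample.
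3. Close whichever arm is now north, open both goals, and put milk only on the side of the room opposite the sample.
4. Release from the new south arm, after about 10 seconds if feasible, and score by room position.

She should match delay and handling between versions and counterbalance their order. The groups should have similar baseline accuracy and running times. She can then compare them on each version, use Bayes factors to assess apparent sparing, and test the group-by-task interaction before calling any deficit specific to rotation.

Support for this procedure is narrow and comes from rats, so she must check that control mice stay well above 50% with rotation. A deficit could reflect greater difficulty, and it would not single out landmark memory, since direction remains usable. For now, her conclusion should be limited to the stationary task.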